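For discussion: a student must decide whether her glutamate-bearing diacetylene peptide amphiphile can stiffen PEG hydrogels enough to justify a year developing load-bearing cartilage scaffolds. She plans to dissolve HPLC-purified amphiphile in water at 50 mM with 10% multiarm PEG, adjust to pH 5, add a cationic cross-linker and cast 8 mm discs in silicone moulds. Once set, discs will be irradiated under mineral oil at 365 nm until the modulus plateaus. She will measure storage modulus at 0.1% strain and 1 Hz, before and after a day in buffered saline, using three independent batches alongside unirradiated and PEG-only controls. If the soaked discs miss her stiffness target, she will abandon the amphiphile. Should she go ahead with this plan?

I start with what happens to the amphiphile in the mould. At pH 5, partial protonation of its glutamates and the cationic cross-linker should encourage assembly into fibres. But is making fibres the same as making fibres that can polymerise? Diacetylenes join only when stacked at a suitable distance and angle, and changing the charge on the peptide could move them towards or away from that arrangement. If few are aligned, the modulus will still plateau under the lamp, just at a low value. Her oil, controls and saline soak make the measurement sound, yet they cannot separate a poor molecule from a poor choice of pH.

First principles take me no further, and the rest comes from limited experimental evidence. Suppressing glutamate charge to drive assembly can reduce polymerisation. Such an amphiphile can react best as a liquid at neutral pH and give a composite nearly twice as stiff as at pH 5. Packing is the likely but unproven cause, and other sequences may peak elsewhere. With a fixed stiffness target, that difference could wrongly end her project.

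She should therefore screen pH before committing, irradiating dilute samples at pH 5, 7 and 9 and comparing their absorbance across 400 to 700 nm. She should then prepare and irradiate her three batches at the pH giving the strongest polymer signal, which I expect to be near 7, and judge the amphiphile on those soaked discs.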